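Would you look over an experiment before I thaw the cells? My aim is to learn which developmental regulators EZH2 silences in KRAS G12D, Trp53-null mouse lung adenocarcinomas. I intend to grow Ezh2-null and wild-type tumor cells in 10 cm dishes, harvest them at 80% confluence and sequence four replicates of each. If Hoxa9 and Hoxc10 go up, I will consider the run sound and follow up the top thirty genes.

The 10 cm dishes are what catch my eye. In this model, losing Ezh2 raises Hox genes in monolayers, yet they remain off in tumoroids and tumors. Many signatures even reverse direction, so your controls could pass while your list misrepresents the tumor.

Sequence tumoroids and freshly sorted tumor cells instead, testing null against wild type within each. Replace both Hox controls with Foxp2, which rises in every one of these settings. Budget for a handful of hits rather than thirty, and follow up those significantly increased in both comparisons.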